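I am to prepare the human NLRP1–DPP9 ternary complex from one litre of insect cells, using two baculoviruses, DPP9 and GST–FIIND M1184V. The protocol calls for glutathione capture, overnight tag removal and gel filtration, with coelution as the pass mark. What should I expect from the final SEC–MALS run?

FIIND oligomers would be the obvious worry, but M1184V stays almost entirely monomeric. What bothers me is passing a product before its most demanding test, since an early stage can look perfect while a later one fails. Microchannels in water-softening plastic can copy their mould beautifully, then lose much of their depth on sealing.

Coelution is my freshly moulded channel. It needs no free UPA, which the ternary complex does, so it could promise more than I have.

Cleaved FIIND is known to stay tightly assembled, releasing little UPA. I therefore expect a weak binary complex that dissociates, leaving DPP9 dimer at 190–200 kDa. Other labs' outcomes vary, so I'll run this batch as a check. Alongside it I'll add a third virus, with SUMO fused directly to UPA residue 1213, inject both preparations at 0.5–1 mg/ml, and look for a leading peak of 250–265 kDa.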